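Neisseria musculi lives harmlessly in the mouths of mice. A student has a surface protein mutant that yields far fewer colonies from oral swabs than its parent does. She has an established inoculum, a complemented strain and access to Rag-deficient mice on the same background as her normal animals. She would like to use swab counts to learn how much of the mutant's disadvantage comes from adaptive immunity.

Begin with what produces a count. In a simple model, burden rises with dose until the available sites fill:

B = min(aD, K).

Here D is the dose, K is the mouth's capacity, and a describes how well a strain establishes and grows in that host. Below capacity, the log gap between strains is log10(a_parent/a_mutant). Once both reach capacity, it is log10(K/K), or zero, however unequal they are.

Removing lymphocytes may raise a for both strains, carrying both to capacity at the established inoculum. The mutant would then look rescued even if its defect were purely in attachment. This ceiling is an untested explanation, and the evidence for masking comes from another organism, so the student must check by varying D. The procedure follows from that.

1. Give each strain to Rag-deficient mice at the established dose and at one or more tenfold dilutions. This matters most, because a single dilution can change the conclusion.

2. Select a dose where the strains separate and the parent colonizes reliably, well above the plating limit. If none separates them, state the range tried.

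3. Repeat with about ten new mice per group, adding the complemented strain. Report all doses.

4. Since the gap depends on D, give both hosts identical doses. For each, compute mean log10 parent count minus mean log10 mutant count, and test the strain-by-host interaction dose by dose. An undetectable mutant makes the gap a lower bound.

5. Swab normal mice in the first few days, since adaptive responses cannot explain a deficit that precedes them. Measure antibodies later. If only parent recipients seroconvert, the mutant may never have established itself.

A gap in Rag-deficient mice demonstrates a function independent of adaptive immunity, while leaving an additional evasion role possible. Immune dependence becomes believable if the strains stay equivalent near the parent's minimum colonizing dose and the normal host's gap opens as adaptive responses develop.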